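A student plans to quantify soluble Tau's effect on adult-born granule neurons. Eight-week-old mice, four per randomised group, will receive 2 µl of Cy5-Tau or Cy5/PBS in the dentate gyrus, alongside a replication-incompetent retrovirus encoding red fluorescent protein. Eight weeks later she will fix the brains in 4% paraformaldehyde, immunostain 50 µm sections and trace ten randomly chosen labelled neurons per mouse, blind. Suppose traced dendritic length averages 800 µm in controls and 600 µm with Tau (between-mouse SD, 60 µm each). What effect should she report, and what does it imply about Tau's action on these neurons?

The difference is 200 µm, or 25% of the control mean. With four mice per group, its standard error is about 42 µm, giving a 95% confidence interval of roughly 100 to 300 µm.

Sectioning deserves attention because a mature granule cell's arbor extends beyond a 50 µm slice. However, both groups are cut alike, and larger arbors tend to lose more, which would shrink the difference. Creating a 25% deficit would require a substantial, systematic change in branch orientation, which is unlikely. The lengths should simply be described as within-section measurements.

Selective survival is another possibility, since only cells alive at eight weeks are traced. Tau would have to remove the largest neurons preferentially to produce this result, whereas losing stunted cells, which seems likelier, would mask harm.

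She should report about 25% less traced dendritic length with Tau (200 µm, 95% CI roughly 100 to 300 µm) in surviving eight-week-old neurons. Because the retrovirus marks cells dividing around the time of injection, the likeliest reading is that Tau exposure impairs their dendritic development. This single endpoint does not distinguish reduced growth from later retraction, or direct action on neurons from effects through surrounding tissue.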